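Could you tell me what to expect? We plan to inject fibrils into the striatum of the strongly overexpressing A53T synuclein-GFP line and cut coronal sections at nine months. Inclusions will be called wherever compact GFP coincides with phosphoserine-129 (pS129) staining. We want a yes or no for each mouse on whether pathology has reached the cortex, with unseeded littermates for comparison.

You are admitting objects on the strength of a stain, and damaged cells can lack the very signal used to find them. That distorts a result when the missing cells carry the answer. It would distort a death rate in these mice, since a small subset of inclusions lacks pS129, for unknown reasons, and often accompanies pyknotic nuclei. For that job you would select by GFP shape, score pS129 afterwards, and separate long-lived astrocytes from neurons.

But you are asking only whether pathology has arrived. Overlooking a few inclusions cannot turn a well-populated cortex into an empty one, and astrocytic inclusions answer the question as well as neuronal ones.

Expect a yes, because cortical spread is extensive by nine months in this line. Set thresholds on the unseeded littermates and call double-positive inclusions as planned.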